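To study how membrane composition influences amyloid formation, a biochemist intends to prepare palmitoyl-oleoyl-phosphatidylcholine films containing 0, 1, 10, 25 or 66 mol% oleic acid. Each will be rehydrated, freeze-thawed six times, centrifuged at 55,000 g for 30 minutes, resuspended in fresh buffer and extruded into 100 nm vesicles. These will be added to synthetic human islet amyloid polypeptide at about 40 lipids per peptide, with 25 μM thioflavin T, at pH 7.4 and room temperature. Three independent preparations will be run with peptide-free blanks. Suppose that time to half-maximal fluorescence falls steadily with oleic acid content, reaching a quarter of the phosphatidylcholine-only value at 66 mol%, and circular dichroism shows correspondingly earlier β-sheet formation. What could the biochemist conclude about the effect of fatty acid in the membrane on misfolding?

Let's first work out where the oleic acid sits. If we assume 10 μM peptide, we have 400 μM lipid, including up to about 260 μM oleic acid. It exchanges with water within seconds, so washing cannot eliminate the free pool. However, partitioning strongly favours the membrane, leaving roughly a percent or a few in solution. That means several micromolar at most loadings near the top, and less below. To dominate, this small, largely monomeric pool would have to outperform a much larger anionic surface that concentrates the cationic peptide, which is unlikely. The same partitioning makes washing losses modest.

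At 66 mol%, we might also have some nonlamellar structures, so that preparation deserves a size and morphology check. But this cannot explain a trend already present at lower loadings. Could lipid simply alter thioflavin T fluorescence? The blanks cover background, and circular dichroism independently confirms the earlier conversion.

We can conclude that incorporating oleic acid into these membranes accelerates β-sheet and amyloid formation dose-dependently, shortening the half-time fourfold at a nominal 66 mol%. Negative surface charge is a likely contributor, although this design does not separate it from changes in lipid packing.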